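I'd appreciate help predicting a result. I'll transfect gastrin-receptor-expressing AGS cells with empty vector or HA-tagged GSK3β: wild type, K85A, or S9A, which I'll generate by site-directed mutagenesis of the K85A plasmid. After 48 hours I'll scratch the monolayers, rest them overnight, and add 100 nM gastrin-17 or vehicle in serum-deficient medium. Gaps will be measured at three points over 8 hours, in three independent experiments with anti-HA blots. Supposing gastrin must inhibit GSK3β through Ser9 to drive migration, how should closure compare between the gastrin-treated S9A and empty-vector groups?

Site-directed mutagenesis changes the codon you target and copies the rest of the template. K85A disables the lysine that positions ATP for catalysis, so introducing S9A into that plasmid gives you an S9A/K85A double mutant. Would it be active in cells? An HA tag is normally well tolerated, but this protein will be kinase-dead, and removing its inhibitory serine cannot restore catalysis.

I therefore expect gastrin-treated "S9A" cells to close the gap about as fast as gastrin-treated empty-vector cells, even if your hypothesis is right. Gastrin will still inhibit endogenous GSK3β through Ser9, and the construct supplies no activity to oppose it. Any dominant-negative effect would, if anything, speed closure, as with K85A alone. The anti-HA blot will not reveal the problem, because it only reports expression.

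Make S9A from the wild-type plasmid, or revert codon 85 to lysine, and sequence the whole insert. With a true S9A and good transfection efficiency, your hypothesis predicts slower closure than with empty vector, approaching the vehicle rate.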